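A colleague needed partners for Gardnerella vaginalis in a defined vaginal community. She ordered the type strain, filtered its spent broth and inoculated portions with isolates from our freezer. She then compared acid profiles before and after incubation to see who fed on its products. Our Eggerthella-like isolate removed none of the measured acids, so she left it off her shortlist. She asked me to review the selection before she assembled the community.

Repeat the screen with a donor shown to secrete formate, such as G. vaginalis UPII 315-A. Formate is a usual Gardnerella product, and an Eggerthella-like vaginal bacterium can use it. However, the type strain, ATCC 14018, releases none detectably, probably because a premature stop interrupts its pyruvate formate-lyase gene. The rejected isolate may never have been offered its substrate.

Qualify the replacement before making a large batch. Read its genes for each target pathway, looking for stops, frameshifts and truncations, then assay three anaerobic cultures against blank broth at about 48 hours. A type designation should count only after those checks pass.

Next, check the recipient for formate dehydrogenase, since many vaginal isolates leave formate untouched. Give it about five days in the new sterile filtrate, and compare formate and pH with a mock-inoculated portion. Assess any growth benefit separately by viable counts with and without 20 mM formate. Few isolates have been characterized, so these controls should decide whether ours returns to the shortlist.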